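A protein chemist would naturally expect little collagen signal from tissue dissolved in collagenase. Yet collagen IV stays prominent in mass spectra of such digests, probably because its resistant ends are easily detected. More generally, an assay may need much less than a treatment appears to destroy.

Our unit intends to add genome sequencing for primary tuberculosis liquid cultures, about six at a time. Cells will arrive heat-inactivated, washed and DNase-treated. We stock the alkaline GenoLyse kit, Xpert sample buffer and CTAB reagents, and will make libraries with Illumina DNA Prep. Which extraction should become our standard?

Excluding a method for its presumed damage risks discarding one that works. Alkali, like collagenase, attacks what we want to read, here the double strands required for tagmentation. That reasoning would commit us to over eight hours of CTAB.

In fact, purified GenoLyse extracts can sequence comparably. The explanation is unknown, and the success is reagent-specific, since Xpert buffer fails despite high yields. Evidence is sparse, so begin with a pilot.

1. Use GenoLyse, with ten minutes at 95°C, and spin.
2. Add 19 µL of 3 M sodium acetate and 1 mL of cold ethanol to 190 µL of supernatant. Chill for an hour at −20°C.
3. Pellet, wash, redissolve and clean with an equal volume of AMPure XP beads.
4. Screen by a 600 bp mycobacterial PCR, which flags Xpert's failure, and adopt the method if mapping and depth are adequate.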